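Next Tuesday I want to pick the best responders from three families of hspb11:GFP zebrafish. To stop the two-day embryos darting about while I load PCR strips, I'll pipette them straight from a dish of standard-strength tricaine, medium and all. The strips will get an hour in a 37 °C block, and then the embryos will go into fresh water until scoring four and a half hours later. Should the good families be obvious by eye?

Load the strips from tricaine-free medium, and save the anesthetic for scoring. As planned, every embryo would spend the heating hour in routine tricaine, about 643 μM, and that eliminates the detectable rise in hspb11:GFP. Fresh water afterward does not rescue it. All three families would look unresponsive, and you might throw away good fish. Mild heat probably induces the reporter by increasing muscle activity, which would explain why anesthetized embryos fail to respond.

Catch the embryos awake with a wide-bore pipette, and split each family into heated and unheated portions. Give the heated portions their hour at 37 °C, keeping the others in matching strips at rearing temperature. Move all of them to fresh medium and wait your four and a half hours. Add the same dose of tricaine to each group immediately before viewing, and keep the illumination constant.

Responsive families will then show clear induction. Choose among them by how far the heated embryos outshine their own unheated siblings.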